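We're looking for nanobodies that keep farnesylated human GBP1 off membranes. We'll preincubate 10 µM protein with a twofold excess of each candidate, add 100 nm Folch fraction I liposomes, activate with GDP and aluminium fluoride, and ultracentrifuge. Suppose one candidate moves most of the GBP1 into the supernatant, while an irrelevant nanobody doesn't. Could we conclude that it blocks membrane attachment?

An inhibition assay depends on what produced the uninhibited signal. If a protein can sediment either by riding on vesicles or by joining up with itself, losing the pellet means only that whichever process was operating has stopped.

Activated GBP1 makes polymers that pellet without any lipid. Your hit might therefore be breaking up those, in a tube where little was ever attached. A nanobody that blocked only attachment could meanwhile be discarded as inactive.

That is a real risk with Folch fraction I, which can leave GBP1 mostly as free discs and stacks. Supplementing it with phosphatidylserine or PI(4,5)P2 fails to restore binding, so charge isn't enough. Brain polar lipid extract works, as does Folch with 25% cholesterol, though we don't know why. Experience elsewhere is mixed, so verify your own lot.

Screen on polar extract at 0.5 mg/ml with 0.5% rhodamine-PE, using GBP1 carrying Alexa Fluor 488 near its C-terminus. First confirm that activation raises FRET and gives fringed vesicles by electron microscopy. Then look for candidates that suppress the rise, and pellet each without liposomes to see whether it also prevents polymerisation.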